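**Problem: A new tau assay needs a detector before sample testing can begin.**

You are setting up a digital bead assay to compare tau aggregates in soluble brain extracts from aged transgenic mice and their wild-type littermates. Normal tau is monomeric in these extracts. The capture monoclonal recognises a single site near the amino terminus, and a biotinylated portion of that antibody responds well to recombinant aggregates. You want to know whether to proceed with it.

A sandwich built from one monoclonal antibody reports any particle with at least two accessible copies of its epitope. This causes trouble when the healthy protein is already an oligomer. With plasma p53, for instance, native dimers and tetramers probably account for high control readings, and a detector specific for unfolded protein separates groups better. Here the normal protein is a monomer with one site. Capture occupies that site and leaves nothing for the detector, so proceed with the antibody you have.

1. Run blanks, monomeric tau and recombinant aggregates. The monomer should stay close to the blank. Include identically prepared extracts from both groups, ideally at least ten of each, to check performance in real samples.

2. Try 20 µL extract with 80 µL diluent, diluting further if the beads saturate. Treat all extracts alike, including any sonication. Capture for 30 minutes at 30°C and wash.

3. Add 0.3 µg/mL detector for ten minutes and wash. Add 150 pM streptavidin-β-galactosidase for ten minutes, wash again and read. These are starting conditions, so tune the concentrations for signal-to-blank ratio and dynamic range.

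4. Prepare a calibrator by attaching the PEG-spaced epitope peptide to 15 nm carboxylated silica particles with EDC and sulfo-NHS. One peptide is enough because both sides of the sandwich recognise it. Reserve recombinant aggregates for positive controls, as their size and structure vary between preparations.

5. Fit a four-parameter logistic curve with 1/y² weights and express results as particle equivalents. Convert the blank mean plus 2.5 standard deviations through the curve to obtain the detection limit.

6. Check that any group difference remains after dividing by total protein. Retest extreme samples on beads carrying an irrelevant antibody to look for interference.

7. Pull down and image the material at super-resolution with the same antibody pair. Clusters larger than those from denatured monomer support reading the signal as tau aggregates.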